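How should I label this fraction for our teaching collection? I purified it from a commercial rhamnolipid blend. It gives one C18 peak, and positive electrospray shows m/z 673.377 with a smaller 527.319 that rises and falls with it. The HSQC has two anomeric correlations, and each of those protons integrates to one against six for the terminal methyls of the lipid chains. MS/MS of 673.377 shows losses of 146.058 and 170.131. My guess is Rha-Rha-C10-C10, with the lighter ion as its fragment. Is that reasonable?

Yes, the ordinary parent and fragment reading is right for this fraction.

Taking the heavier ion as the parent is risky when a strong mono-rhamnolipid signal has a faint di-rhamnolipid signal exactly beneath it and nothing independent tells you the sugar count. The source can apparently put an extra rhamnose onto a mono-rhamnolipid, so a correct mass and a sugar loss would not settle such a case.

You have already counted the sugars in solution, however. A mono-rhamnolipid gives one anomeric correlation. You see two, and the integrals give two sugars for each pair of lipid chains. The second rhamnose was therefore present before the material went anywhere near an ion source.

You can finish the assignment in the normal way.

1. Treat the two ions as one compound, since they share an elution profile. On a gradient that resolves these classes, actual mono-rhamnolipid would normally form its own later peak.

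2. Assign m/z 673.377 to the sodium adduct of the di-rhamnolipid. The calculated value for Rha-Rha-C10-C10 is 673.3770.

3. Read the chains from that precursor's MS/MS. The 170.131 Da loss indicates a terminal saturated C10 unit. Once you account for that unit, both sugars and sodium, the remainder corresponds to another C10.

4. Annotate m/z 527.319 as an in-source fragment formed by loss of one rhamnosyl residue, 146.0579 Da. Do not enter it as a second component.

5. Label the vial Rha-Rha-C10-C10 and file the chromatogram, fragment spectrum and NMR data together. State that the sugar count comes from NMR and the chain assignment from MS/MS, so students can see which measurement supports each part of the name.

NMR can overlook trace components, so avoid claiming absolute purity. For the identity of the main compound, you have what you need, and there is no reason to run extra source controls.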